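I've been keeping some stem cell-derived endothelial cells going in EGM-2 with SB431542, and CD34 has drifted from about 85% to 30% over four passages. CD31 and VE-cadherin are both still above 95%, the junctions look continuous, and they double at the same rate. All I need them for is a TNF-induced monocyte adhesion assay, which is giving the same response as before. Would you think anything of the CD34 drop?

I wouldn't worry about it. CD34 commonly falls as endothelial cells are passaged, and cultured HUVECs lose most of theirs too. Your CD31, VE-cadherin and junctions show that the cells are still endothelial, and TNF-induced adhesion depends mainly on E-selectin, VCAM-1 and ICAM-1, so there's no need to sort or change the medium.

I'd carry on, freeze some early vials, and compare conditions within a consistent passage range, with an unstimulated control each time. Keep SB431542 handling the same between assays too, since TGF-beta signaling can affect inflammatory responses.

The time to thaw a younger vial is when VE-cadherin falls, growth slows, the cells turn spindly or very large, or the TNF response weakens.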